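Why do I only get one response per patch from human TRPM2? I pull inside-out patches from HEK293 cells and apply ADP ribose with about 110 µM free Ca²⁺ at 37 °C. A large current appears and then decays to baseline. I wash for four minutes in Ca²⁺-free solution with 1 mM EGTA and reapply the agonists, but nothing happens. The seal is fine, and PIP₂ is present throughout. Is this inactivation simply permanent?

Not necessarily. Your wash still contains about 1 nM free Ca²⁺, and inactivated human TRPM2 appears to bind Ca²⁺ so tightly that even this keeps it trapped. Wash instead with 10 mM of the chelator CDTA at pH 7.1, which gives a calculated free Ca²⁺ in the low picomolar range. Omit Mg²⁺, which competes for CDTA, and ADP ribose, which stabilizes the trapped state. Then probe with a 1–2 s agonist pulse, expecting only partial recovery. The evidence is qualitative, so check by giving one patch equally long washes in EGTA and then CDTA.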